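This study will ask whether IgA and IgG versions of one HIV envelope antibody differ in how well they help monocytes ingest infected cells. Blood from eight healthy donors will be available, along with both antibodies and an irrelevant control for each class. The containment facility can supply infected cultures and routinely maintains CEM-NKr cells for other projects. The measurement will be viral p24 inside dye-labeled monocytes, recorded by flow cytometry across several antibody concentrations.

**Targets.** The main analysis will use primary CD4+ T cells. Although CEM-NKr cells are convenient, they are larger than monocytes and probably too big to enclose. Both antibodies could then read at background, falsely suggesting that neither works. A well-infected culture does not remove this risk.

T cells will be negatively selected, activated for 48 hours with phytohemagglutinin, and used on day three or four after infection. Preparations with 10–40% of viable cells positive for p24 will be considered sufficient.

**Pilot.** Findings differ among laboratories, and size has not been isolated as the cause. We will therefore test both target types with a known active antibody, while confirming dose and timing. Negative results from the line alone will not count as evidence of inactivity.

**Data collection.** Wells will contain 30,000 targets, incubated for 30 minutes at 37°C with 0.05, 0.1, 0.5 or 1 µg/mL of test or control antibody, or with none. We will add 90,000 labeled monocytes, confirmed to express the IgA receptor CD89, for three hours. Samples will be washed, stained for surface CD3, fixed, permeabilized, and stained for p24.

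**Endpoint.** Each donor's no-antibody sample will define the p24 gate. Among dye-positive cells, we will calculate:

Specific phagocytosis = % p24-positive with test antibody − % p24-positive with irrelevant antibody of the same class and dose.

**Quality checks.** Positive monocytes must lack surface CD3, which would indicate an attached T cell. Selected samples will be imaged to distinguish whole targets from debris or virions.

**Comparison.** At each dose, we will calculate the IgA minus IgG difference within each donor and report the mean with its confidence interval. The donor will be the unit of replication. Conclusions will be limited to this antibody pair and virus strain.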